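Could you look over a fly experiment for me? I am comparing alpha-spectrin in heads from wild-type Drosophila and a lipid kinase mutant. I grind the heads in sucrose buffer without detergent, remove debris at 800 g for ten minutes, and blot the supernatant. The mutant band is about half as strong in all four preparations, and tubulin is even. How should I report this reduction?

Hold off on calling it a reduction. Without detergent, even that gentle spin can pellet much of a membrane-associated protein, and the share can depend on genotype. Extra pelleting could halve your band in every replicate while tubulin stays even.

Boil uncleared head homogenate in SDS sample buffer to measure the total. Spin a matched aliquot as usual, resuspend the pellet to the supernatant's volume, and blot equal volumes. From the pellet and supernatant signals, calculate P/(P + S) for each genotype. A larger pelleted share with an undiminished total means redistribution. Report less spectrin only if the total falls.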